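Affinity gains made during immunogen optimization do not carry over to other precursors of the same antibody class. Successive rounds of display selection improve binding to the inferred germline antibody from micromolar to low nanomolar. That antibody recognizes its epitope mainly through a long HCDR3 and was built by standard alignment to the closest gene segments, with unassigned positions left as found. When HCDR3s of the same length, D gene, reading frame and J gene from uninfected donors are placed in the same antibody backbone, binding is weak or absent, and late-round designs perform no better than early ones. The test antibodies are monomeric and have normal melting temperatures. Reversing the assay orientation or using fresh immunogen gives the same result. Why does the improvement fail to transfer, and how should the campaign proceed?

The likeliest explanation is that you have optimized against a largely mature HCDR3. Alignment cannot revert nontemplated junction positions, so leaving them as found preserves any somatic mutations there, along with residues unique to that lineage. Selection then rewards contacts that other precursors cannot make. Your controls already argue against misfolding and assay artifacts.

Two lesser possibilities are that the donor loops place the D motif at a different position despite matching in length, or that they need a different light chain. I'd pause selection on the current antibody and proceed as follows.

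1. Locate the dependence with reciprocal swaps. Put donor junctions into the inferred germline, one side at a time, and its junctions into three or four donor loops. Measure early and late designs against them. If the affinity gain follows the junctions, the diagnosis holds, and point mutations will identify the residues.
2. If the swaps don't rescue donor loops, check D position and any mutations retained within D, then try several germline light chains. Tighten your precursor definition if either matters.
3. Rebuild the inferred germline to represent common precursors. Search long HCDR3s from uninfected donors for the same D-J junction and spacing, with a wildcard at the ambiguous position, counting each clonotype once per donor. Take the most frequent residue even if it weakens binding. It may be neither the mature nor the D-encoded one. Check that it recurs across donors, and treat sparse counts or near ties as uncertain.
4. One rebuilt antibody won't ensure transfer, so also build a panel of 10 to 20 precursors with varied natural junctions, preferably from sorted naive cells. Hold about a third out of selection to measure transfer.
5. Restart from early or pooled libraries, diversifying the positions that face the junctions. Begin with multivalent binding to the rebuilt germline and the weakly positive donor antibodies, alternate antibodies between rounds, and reduce concentration and valency only as breadth improves. This favors contacts with shared, templated residues.
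6. Advance designs by the fraction of withheld precursors they bind and their monovalent affinities, using an epitope knockout to confirm specificity. Around micromolar binding to many is a better starting point than nanomolar binding to one.

If no donor antibody binds well enough to select on, use the junction chimeras as stepping stones. Before animal work, sort naive human B cells with the best designs and sequence them to confirm that you recover the intended class with native light chains.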